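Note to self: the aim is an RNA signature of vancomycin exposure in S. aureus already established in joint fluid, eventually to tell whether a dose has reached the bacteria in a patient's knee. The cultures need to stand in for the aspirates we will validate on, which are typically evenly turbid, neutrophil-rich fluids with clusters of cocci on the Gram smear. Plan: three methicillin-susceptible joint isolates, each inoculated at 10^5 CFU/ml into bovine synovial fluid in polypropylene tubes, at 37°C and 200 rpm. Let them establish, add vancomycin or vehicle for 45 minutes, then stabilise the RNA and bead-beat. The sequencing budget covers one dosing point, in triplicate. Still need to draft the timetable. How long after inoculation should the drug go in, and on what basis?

At 10^5 CFU/ml there will be little RNA at first, which tempts me to wait for late exponential phase or leave the tubes overnight. But these cultures must resemble aspirates, so I need to think about where the cells will be by then.

On entering synovial fluid, S. aureus can bind fibrinogen and other host proteins and gather into small clusters. That is welcome, since the smears show clusters too. Continued shaking, however, keeps bringing those clusters together, and I would expect a real risk that they merge into one large clump, leaving nearly clear fluid, although results differ between labs on whether and when this happens. The patients' turbidity is largely neutrophils, so I needn't match it, but their sampled bacteria are in suspension.

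Vancomycin added after that merger would meet a dense mass, with slower access and less active wall synthesis inside. Over 45 minutes the outer cells might respond while the interior barely does. Bead-beating would then pool them, giving a diluted signature from a population unlike the one aspirated. A growth curve wouldn't protect me, because clumping lowers both optical density and colony counts and could imitate a plateau.

Some cells may stick to the polypropylene, but harvesting the fluid leaves them out. Drug binding to protein is moderate and can be allowed for in the dose. The missing neutrophils limit the model, although no choice of timing repairs that.

I would therefore dose while the bacteria are growing as small suspended clusters, and pencil in four hours. Before fixing that, I would run one unsequenced pilot with all three isolates in the actual tubes, inspecting the fluid and a Gram smear hourly, and take the latest time that leaves all three free of visible clumps through the following 45 minutes. I would also confirm RNA yield at that time, pooling identical tubes if it is low. I am fairly confident about this basis, but much less sure of the exact hour.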